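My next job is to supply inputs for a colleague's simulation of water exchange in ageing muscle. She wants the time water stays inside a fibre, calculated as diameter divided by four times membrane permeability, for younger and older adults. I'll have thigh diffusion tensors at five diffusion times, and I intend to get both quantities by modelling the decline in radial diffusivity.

Both inputs hinge on the free diffusivity, D0, in my random permeable barrier fit. Guessing high cuts diameter and boosts permeability, shortening residence time twice over. Guessing low lengthens it. Plausible values won't vindicate my guess.

Even the right D0 leaves permeability poorly recovered, and bounding the time scale makes it mostly mirror D0. She needs exchange times from elsewhere.

I'll estimate D0 from free regional fits, then refit at axial diffusivity, at my estimate and below it. I'll send her only which age group has wider fibres, provided every fit agrees.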